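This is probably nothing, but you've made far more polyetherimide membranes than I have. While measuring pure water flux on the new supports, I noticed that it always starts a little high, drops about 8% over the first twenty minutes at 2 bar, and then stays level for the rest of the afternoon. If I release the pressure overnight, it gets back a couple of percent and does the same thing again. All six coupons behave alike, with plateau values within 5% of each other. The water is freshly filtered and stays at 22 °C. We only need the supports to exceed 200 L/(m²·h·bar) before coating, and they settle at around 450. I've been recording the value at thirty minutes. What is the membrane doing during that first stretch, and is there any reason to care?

The membrane is compacting, which is normal, and you have no reason to worry. Pressure squeezes the porous structure slightly and narrows the flow paths until the polymer settles under the load. Part of that deformation is viscoelastic and relaxes when the pressure is off, which gives you the small overnight recovery and the repeat the next day. The rest is a lasting set.

An 8% drop is modest for a support made by phase inversion. Fouling or progressive collapse would usually keep pulling the flux down, whereas yours stays level all afternoon. With six coupons agreeing within 5% and a plateau more than twice your requirement, the supports pass comfortably.

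Your thirty minute reading is the right one to record. Write it into the method as thirty minutes of precompaction at 2 bar and 22 °C, and repeat that step whenever a coupon has been left unpressurized, so that batches stay comparable. If the finished composite will run well above 2 bar, test one coupon at that pressure, since it will compact further. Otherwise, go ahead and coat them.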